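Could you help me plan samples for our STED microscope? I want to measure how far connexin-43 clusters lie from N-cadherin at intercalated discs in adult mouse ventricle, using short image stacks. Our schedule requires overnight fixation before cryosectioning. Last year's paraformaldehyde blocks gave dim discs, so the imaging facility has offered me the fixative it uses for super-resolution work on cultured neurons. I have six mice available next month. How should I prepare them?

Start with plain 3% glyoxal in PBS, and check the facility's ingredients. Neuronal glyoxal recipes usually contain acetic acid, which in heart can reduce N-cadherin contrast roughly sixfold, even below 1%. Finer optical resolution cannot recover missing label.

Mix 3 mL of 40% glyoxal with 37 mL PBS, adding neither acid nor ethanol, and record the pH. Perfuse the left ventricle with PBS and then fixative, and immerse overnight at 4°C. Wash, cryoprotect overnight in 15% sucrose and again in 30%, then freeze and section. Permeabilize for an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20 before blocking and staining.

The evidence is limited, particularly for connexin-43, so pilot this against both 15-minute and overnight paraformaldehyde. The overnight control alone would flatter glyoxal. Divide peak by valley intensity across discs, and look for connexin-43 beside N-cadherin without complete overlap. Also plot signal against depth, since it may halve within several micrometers, and keep your stacks within the well-labeled layer. Test additives separately only if you need them.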